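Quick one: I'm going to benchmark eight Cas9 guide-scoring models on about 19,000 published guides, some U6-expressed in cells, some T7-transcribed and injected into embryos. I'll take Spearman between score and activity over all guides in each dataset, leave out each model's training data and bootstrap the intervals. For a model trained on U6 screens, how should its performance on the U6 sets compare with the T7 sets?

The main thing to consider is what a U6-trained model has learned. Part of it is how sequence affects Cas9 loading and cutting, which should carry over to any system. The rest reflects how much guide a cell makes and keeps. For example, runs of T cause premature Pol III termination, which matters much less for a guide transcribed in vitro. Injected T7 guides have their own determinants, including altered or mismatched 5′ Gs and survival of the RNA in the embryo, where G-rich guides tend to do well. Your model has had little chance to learn those. Since you're excluding training data, a U6 advantage won't simply be memorisation, provided you also remove the same guides where they recur in other libraries.

One possible concern is that Spearman over all guides could undersell a model that is good only at finding the very best ones. To reverse this comparison, though, the model would have to rank the bulk of the T7 guides poorly while picking their winners better than it does for U6 guides. There is little reason to expect that, because these scores mostly sum many modest sequence effects that act across the activity range. The metric might swap two closely matched models, but it is unlikely to reverse one model's preference for its own expression system.

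The datasets also differ in noise and size. A small embryo set of 50 guides has a 95% interval of roughly ±0.25, so individual sets may fall out of order without changing the overall pattern.

I'd expect the model to do better on the held-out U6 sets, with Spearman correlations of roughly 0.3–0.5, against roughly 0.1–0.3 on the T7 sets. Your plan should show that as it stands. Report the two groups separately, and read the gap as limited transfer between systems, since promoter, delivery and organism change together.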